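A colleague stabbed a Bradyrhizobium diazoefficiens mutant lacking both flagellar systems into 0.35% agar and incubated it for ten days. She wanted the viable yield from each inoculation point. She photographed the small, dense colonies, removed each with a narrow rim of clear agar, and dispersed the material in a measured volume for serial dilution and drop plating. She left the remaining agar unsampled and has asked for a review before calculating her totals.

Her sampling is appropriate. Leaving the surrounding agar uncounted becomes a concern with swimming strains, whose cells can travel beyond the visible growth. Around motile Bradyrhizobium, transparent soft agar may contain about 10⁷ CFU/ml several millimetres out, far more than a steep extrapolation from the edge predicts.

Her mutant has no flagella, however, so it cannot swim ahead of the colony even in 0.35% agar. Growth stays near the stab, and a narrow rim taken through the full depth of the gel should capture essentially all of it. The densities expected around swimming colonies do not apply, and she has no reason to add a distance series or correct for uncollected cells.

She should finish the calculation as usual. For each sample, she should choose a dilution with well-separated colonies, average the replicate drops, and divide by the drop volume in millilitres times the dilution of the suspension. Multiplying by the full suspension volume, including the agar, gives CFU per inoculation point. She can then report the mean and spread across independent plates.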